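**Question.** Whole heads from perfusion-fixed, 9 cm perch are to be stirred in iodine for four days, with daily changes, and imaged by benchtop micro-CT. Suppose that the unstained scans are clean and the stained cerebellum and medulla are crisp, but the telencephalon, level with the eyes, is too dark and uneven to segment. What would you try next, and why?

**Model answer.** The poor region lies between paired structures whose density can change on staining. Two intense absorbers remove the beam's least penetrating photons, typically leaving a false dark bridge between them in the image.

Lenses absorb iodine avidly, which would explain both the location and the clean baseline. The telencephalon may therefore be well stained already. Soaking longer risks overstaining it, and opening the skull risks needless damage. Streaks radiating from the orbits would support this reading.

I would prepare fresh heads and remove both lenses after the baseline scan. With the head moist, I would make a small incision at each limbus, where cornea joins sclera, cut the suspensory ligament and accommodatory muscle, and lift out the lens without traction. The eye cups would stay in and the braincase stay closed. I would then repeat the four days in 50 mL of 1% iodine and 2% potassium iodide, renewed daily, and inspect the orbits again.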